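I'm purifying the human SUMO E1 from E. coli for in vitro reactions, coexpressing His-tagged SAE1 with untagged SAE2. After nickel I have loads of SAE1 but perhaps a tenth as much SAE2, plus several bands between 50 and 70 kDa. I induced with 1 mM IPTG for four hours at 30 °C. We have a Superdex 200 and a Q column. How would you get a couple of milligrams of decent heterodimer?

SAE2 is probably poorly expressed and clipped, while nickel enriches free SAE1. I would induce more gently and use both columns.

1. Grow 4 to 6 litres of a rare-codon strain and induce with 0.2 mM IPTG overnight at 18 °C.

2. Lyse cold with protease inhibitors and run nickel immediately.

3. Load Q at pH 7.5 with 1 mM DTT, eluting from 50 to 500 mM NaCl. The heterodimer should follow free SAE1.

4. Finish on Superdex 200, pooling fractions with both subunits (about 40 and 90 kDa). Check ATP-dependent SUMO thioester formation on a nonreducing gel and snap-freeze aliquots.

If yield remains poor, move the His tag to SAE2's C terminus, which selects against both free SAE1 and truncations.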